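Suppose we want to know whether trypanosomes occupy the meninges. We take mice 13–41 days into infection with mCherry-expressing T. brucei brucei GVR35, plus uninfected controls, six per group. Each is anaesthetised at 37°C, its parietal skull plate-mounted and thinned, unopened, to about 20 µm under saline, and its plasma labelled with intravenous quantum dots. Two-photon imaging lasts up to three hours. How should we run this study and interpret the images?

I'm counting fluorescent parasites, so I'll follow them from source to image. mCherry stays in the living trypanosome's cytoplasm, but expression could decline over weeks, so I'd check the fluorescent fraction in blood on imaging day. Partial loss would lower my count without creating false positives. Debris swallowed by macrophages could glow, as could autofluorescent granules, but neither has an undulating, swimming body.

Next, parasites either remain in vessels or leave them. Could my surgery spill them? Thinning can injure skull and dural vessels, but the skull stays closed and saline limits heating. To explain parasites dispersed through many fields, bleeding would have to be widespread, and I'd expect to see red cells and pooled tracer. I'd reject damaged fields and check that counts are present from the start and don't climb over three hours.

The quantum dots could also escape, since dural vessels are relatively permeable, or be taken up by phagocytes. They are large enough that lumens should remain much brighter than their surroundings, particularly early, so I'd map vessels straight after injection.

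Finally, the light has to become a count. Circulating parasites will mostly streak past, while extravascular ones wriggle locally and could be counted twice in a slow stack. Anything in deep brain or beyond the window goes unsampled, which limits a negative result but doesn't weaken a positive one.

I'd therefore run the study as planned, exciting mCherry at around 1,100 nm if available and combining depth stacks with fast time series in systematically chosen fields. Second-harmonic signal from bone and dural collagen, together with the pial vessels, will establish depth. Motile, trypanosome-shaped cells outside vessels, beneath bone and above the brain surface, absent from controls, demonstrate meningeal occupation. I'd report them per square millimetre per mouse against infection day, calling them dural where they lie among the collagen, without inferring parenchymal invasion.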